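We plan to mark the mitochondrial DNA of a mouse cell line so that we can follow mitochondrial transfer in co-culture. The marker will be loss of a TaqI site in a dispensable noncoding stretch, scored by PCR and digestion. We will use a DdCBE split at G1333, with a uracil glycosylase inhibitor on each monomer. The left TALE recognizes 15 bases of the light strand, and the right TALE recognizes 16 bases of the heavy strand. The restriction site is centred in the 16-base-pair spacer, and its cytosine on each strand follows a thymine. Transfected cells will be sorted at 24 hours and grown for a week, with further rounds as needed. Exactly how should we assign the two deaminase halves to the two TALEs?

What does the edit have to achieve? TaqI recognizes TCGA, which reads the same on both strands. Deaminating one cytosine gives TTGA, and deaminating the other gives TCAA when read on that same strand. Either change destroys the site, so I have no need to favour one strand.

Could one assignment put the target out of reach? The arrangement of the halves can affect which cytosines are edited, which is why both are often tested. Here, though, the site occupies positions 7 to 10 of the 16-base-pair spacer, placing each cytosine eighth from the 5′ end of the spacer on its own strand. Both have the TC context that DddA prefers. Swapping the halves should therefore mainly exchange which of two equivalent targets is favoured.

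Do the unequal TALEs break that symmetry? They may differ in affinity, but the deaminase halves attach at their spacer-facing ends, so the extra recognized base should barely alter the reach. Both monomers must bind in either arrangement, and both carry a glycosylase inhibitor, so neither assignment has an evident advantage in binding or uracil protection.

Might the light and heavy strands retain edits differently? Their replication is asymmetric, so they might, but that gives me no reliable prediction of the better assignment. A moderate difference in efficiency can be made up by the further rounds already planned.

Would bystander edits spoil the marker? They could differ between arrangements, but the stretch is dispensable, and additional changes in the spacer would not restore the site.

Is there then enough to gain from building both pairs? For this purpose, I think not. I would put the G1333 N-terminal half on the left TALE and the C-terminal half on the right TALE, as an arbitrary choice, and proceed as planned. I expect TaqI-resistant product after the first week, increasing with further rounds. I am fairly confident that either assignment will work, though I cannot predict the edited fraction.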